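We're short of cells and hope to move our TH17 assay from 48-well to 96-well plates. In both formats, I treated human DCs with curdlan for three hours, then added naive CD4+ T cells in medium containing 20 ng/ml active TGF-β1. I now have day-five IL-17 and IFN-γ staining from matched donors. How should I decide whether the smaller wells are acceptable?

Three-hour priming ordinarily exaggerates IFN-γ co-production because T cells start responding before the DCs can activate TGF-β. Your medium supplied the active cytokine as co-culture began, so that gap never occurred, and you can compare the plates directly.

Set your acceptable difference first. Then work out each donor's overall IL-17+ percentage and the percentage of IL-17+ cells expressing IFN-γ in both formats. Switch if the confidence intervals for the paired differences lie inside your limits. Include the priming time and TGF-β1 supplement when you describe the assay.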